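Dear colleague,

PET tracking is supposed to show where injected cells go. The cells are loaded with radioactive metal, but dying ones spill it, and it circulates and deposits in the skeleton. Bones light up with cells that never arrived, unless a metal-binding drug clears the spill. Any label that lasts through a journey can mislead in this way, which brings me to your project.

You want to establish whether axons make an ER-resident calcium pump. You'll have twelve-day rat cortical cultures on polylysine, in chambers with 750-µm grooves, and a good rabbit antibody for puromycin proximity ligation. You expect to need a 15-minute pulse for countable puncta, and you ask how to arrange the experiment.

You will be inferring an event from where its label is found later, and any movement in between favours the receiving site. Your cell bodies are a large reservoir, like the injected cells, and your axons could be the skeleton. If both are labelled, you may claim local synthesis for a pump that was delivered.

Please don't count on the grooves. Puromycin applied just to cell bodies can produce axonal signal across them in 15 minutes. Fast transport could manage the required 0.83 µm/s, though the drug itself might also spread, and your pump needs its own test.

You have no clearing drug, but you can choose where labelling begins. Give puromycin only to axons, keeping that side at lower volume, and fix immediately. Check that the cell bodies are virtually blank. In sister chambers, reverse both the labelling and the volumes to measure crossover into axons. Include axons pretreated with a translation inhibitor. Claim local synthesis if axon-only signal exceeds that background with cell bodies unlabelled, and more confidently if it also exceeds the crossover.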